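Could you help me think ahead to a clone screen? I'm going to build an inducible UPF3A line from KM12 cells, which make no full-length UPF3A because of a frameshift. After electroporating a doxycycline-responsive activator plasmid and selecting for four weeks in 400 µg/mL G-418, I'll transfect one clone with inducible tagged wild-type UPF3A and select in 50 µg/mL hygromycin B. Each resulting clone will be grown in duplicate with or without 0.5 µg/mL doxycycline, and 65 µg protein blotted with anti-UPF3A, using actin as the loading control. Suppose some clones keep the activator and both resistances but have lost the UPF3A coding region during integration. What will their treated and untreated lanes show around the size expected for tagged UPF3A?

A band at that position needs a source, so it helps to trace each possible one. In these clones, doxycycline will still enter the cells and switch on the activator, which may even bind a surviving responsive promoter. With the coding region gone, however, there is no message encoding tagged UPF3A and no protein to extract, transfer or detect. Survival in G-418 and hygromycin shows only that the resistance genes work.

The endogenous gene is the next candidate. In many lines, native UPF3A would run close to a version with a small tag and appear in both lanes. Your KM12 cells make no full-length protein, though. Their frameshifted message may be degraded, and any truncated product that survives should run lower, if it retains the epitope at all. Doxycycline will not restore the reading frame.

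The last route is through the antibody. The paralogue UPF3B is similar in size, and an antibody against a shared region could detect it in 65 µg of lysate. That depends on the reagent, and nothing you describe suggests that yours cross-reacts. Such a band would also be equally strong with and without doxycycline and present in the activator-only parent, so one lane of that parent would identify it.

You should expect no specific band around the size of tagged UPF3A in either the treated or the untreated lanes, with normal actin in both. These clones will look like the parent and can be discarded. The ones to keep will show a clear band with doxycycline and little or none without it. Include a UPF3A-positive lysate to show that detection worked, and bear in mind that a silenced but intact insert would give the same blank lanes, which genomic PCR could distinguish if you needed to know.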